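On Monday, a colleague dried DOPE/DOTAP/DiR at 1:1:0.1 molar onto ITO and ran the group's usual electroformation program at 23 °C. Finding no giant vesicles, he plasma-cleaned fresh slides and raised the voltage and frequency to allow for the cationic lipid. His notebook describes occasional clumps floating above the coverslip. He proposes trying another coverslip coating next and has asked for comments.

Change the swelling temperature before touching the coating. His adjustments address charge, but nearly 5 mol% DiR also alters how this mixture packs. By 23 °C, neighboring bilayers can become joined, which is the likely obstacle to their peeling apart. Melted chains are insufficient, because the whole film, dye included, must be lamellar. He should keep the cleaned slides, repeat the three-hour growth with the chamber measured at 3 ± 1 °C, and tune the raised amplitude there. Afterward, he can score sedimented vesicles following 30 minutes in isosmotic glucose at 20 °C.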